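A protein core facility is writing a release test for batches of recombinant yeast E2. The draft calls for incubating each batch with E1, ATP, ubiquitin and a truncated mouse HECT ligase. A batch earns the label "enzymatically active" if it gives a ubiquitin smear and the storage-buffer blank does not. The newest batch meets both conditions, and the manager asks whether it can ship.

**Question 1. Has this batch earned its label?**

Not yet. The blank lacks the protein as well as its activity. An E2 that cannot carry ubiquitin may still prompt a truncated HECT ligase to build chains, so an inactive batch might pass. Little is known about how widely this occurs, and the facility should test its own ligase.

**Question 2. Which two additions does the test need?**

It needs an equal-concentration negative reference of folded, unchargeable E2, with alanine at the catalytic cysteine position. It also needs a ligase-free loading reaction: 2.5 µM E2, 300 nM E1, 20 µM ubiquitin, 5 mM ATP and magnesium, at room temperature for at most ten minutes. Loaded E2 runs about 8.5 kDa heavier unless reduced.

**Question 3. What decides release?**

The batch must load and produce a smear while the reference does neither. Loading alone does not demonstrate onward transfer. If the reference produces a smear, this ligase assay cannot grade batches, and the facility should compare both proteins using a compatible RING ligase instead.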